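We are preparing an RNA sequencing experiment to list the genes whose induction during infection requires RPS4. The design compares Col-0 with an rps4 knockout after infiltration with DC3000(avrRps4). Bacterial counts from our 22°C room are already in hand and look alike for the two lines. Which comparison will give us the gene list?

Most people would first contrast the two transcriptomes under the existing conditions. To see why that could miss many genes, consider what produces the counts.

Define protection, P, as mean log10 CFU with empty vector minus mean log10 CFU with avrRps4. Wild-type P reflects RPS4 together with any backups, while knockout P reflects backups alone. Hence D = P(wild type) − P(knockout) captures only what backups cannot replace. An expression contrast has the same blind spot.

At 22°C, backups that include SNC1 can bring D near zero. At 28°C, both lines lose resistance, so D vanishes again. Near 24°C, the backup fails while RPS4 still works, making D large.

It follows that you should raise and infect plants at 24°C, measured at the leaves, with light and humidity unchanged. Not every laboratory sees this window, so confirm a large, repeatable D before sequencing. Then compare the avrRps4-versus-empty-vector expression response between genotypes, and label the list as applying to Col-0 at 24°C.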